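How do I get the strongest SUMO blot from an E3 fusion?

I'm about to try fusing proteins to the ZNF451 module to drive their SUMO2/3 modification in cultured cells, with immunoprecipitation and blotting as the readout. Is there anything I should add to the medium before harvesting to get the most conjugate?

The tempting additive is MG132, but on the p53 fusion recovered from cleared HEK293 lysates, it decreases the SUMO2/3 signal. Other setups may differ, and findings across labs are mixed, so try yours with drug and with vehicle.

Run both through standard lysis and hot SDS lysis, which catches insoluble conjugates. Immunoprecipitate, then divide the SUMO2/3 signal by the fusion's tag signal. If only standard lysis shows a decrease, change to hot SDS. Use MG132 if it lifts the ratio, and otherwise skip it.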